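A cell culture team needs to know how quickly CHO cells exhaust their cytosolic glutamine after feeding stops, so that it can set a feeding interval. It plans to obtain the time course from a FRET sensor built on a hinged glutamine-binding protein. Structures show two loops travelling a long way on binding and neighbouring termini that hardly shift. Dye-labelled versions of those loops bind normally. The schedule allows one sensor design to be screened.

Question 1. Which design gives the best chance of obtaining the time course?

Answer. Attach donor and acceptor to the termini of the unbroken protein. The loops look attractive, but sites that carry dyes may misfold or jam when given entire fluorescent proteins. Neighbouring termini can still report binding, probably by turning the fluorophores relative to each other. Evidence is limited, so keep exposed loops distant from the pocket as a fallback.

Question 2. How should the team find a responsive construct?

Answer. It should combine every native and circularly permuted donor with every such acceptor, because the useful angles cannot be reliably predicted. It should compare spectra with and without glutamine, keep reproducible opposite peak movements in either direction, and then test three, five and seven residues in each linker.

Question 3. When can ratios determine the feeding interval?

Answer. Donor lifetime must first confirm reversible FRET. The team must also titrate glutamine, related amino acids and mixtures, then calibrate in CHO cytosol. Otherwise, altered affinity or competition could distort the apparent depletion time.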